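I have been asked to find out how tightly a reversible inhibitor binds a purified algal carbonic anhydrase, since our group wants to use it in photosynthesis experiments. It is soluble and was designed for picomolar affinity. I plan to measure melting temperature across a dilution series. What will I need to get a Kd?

Some picomolar sulfonamides stop raising carbonic anhydrase IX's Tm at 1:1, making whole-curve fits underestimate affinity. My algal enzyme needs its own validation. If it flattens there too, I'll provisionally pin the depletion model to the zero-ligand and 1:1 points alone. Then I'll shift pH to weaken binding until everything fits, using that buffer's own ligand-free Tm. Multiplying each Kd by the fractions of inhibitor and enzyme in their binding protonation states gives intrinsic values. If those match within roughly twofold, I'll keep the estimate. Otherwise, or if flattening persists, I'll switch assays.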